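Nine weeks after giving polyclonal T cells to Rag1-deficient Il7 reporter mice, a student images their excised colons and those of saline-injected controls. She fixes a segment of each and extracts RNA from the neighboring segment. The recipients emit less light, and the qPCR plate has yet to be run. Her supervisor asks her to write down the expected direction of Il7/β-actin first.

A quick prediction of "lower" could get the direction wrong, because it assigns the whole loss of light to transcription.

Let N epithelial producers each express Il7 at level a. The camera sums their output, so light L ≈ kNa, where k is constant.

If each producer contains b β-actin transcripts and all other cells together contain B, qPCR gives Q ∝ Na/(Nb + B). When epithelium supplies most of the RNA, Q approaches proportionality to a/b, and N cancels. With b stable:

Fold change in Q ≈ fold change in L ÷ fold change in N.

Transferred T cells consume the surplus IL-7 that sustained epithelial hyperplasia, so N drops substantially. Consumption apparently also relieves IL-7 receptor-dependent repression of Il7, so a increases somewhat. She should predict modestly higher Il7/β-actin despite the dimmer colon.

Findings elsewhere are mixed, so she should estimate N from producers per crypt and crypt number, then check that both sides of the equation agree in direction. Heavy colitis would enlarge B and could spoil the cancellation.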